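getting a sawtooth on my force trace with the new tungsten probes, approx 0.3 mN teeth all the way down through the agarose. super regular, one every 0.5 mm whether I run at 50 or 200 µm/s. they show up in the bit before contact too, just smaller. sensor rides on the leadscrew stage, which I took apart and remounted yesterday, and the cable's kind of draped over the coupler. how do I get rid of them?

This is almost certainly the stage. Teeth that keep their spacing at both speeds and appear before contact point to something happening once per leadscrew turn. Check whether your screw advances 0.5 mm per revolution, or put a pen mark on the coupler and watch for one tooth per turn.

Move the cable first, since that takes a minute, although my bet is on alignment after the remount. A cable tug should look similar in air and gel, whereas wobble grows once the gel resists the probe's movement. You may have both.

- Lift the cable clear of the coupler and tape it to the carriage near the sensor, leaving a slack loop to the frame. Repeat the run in air and in a fresh spot of gel. If the teeth vanish, you're done.
- If they remain, realign the drive. Remove the probe, support the carriage, and loosen the coupler and motor screws. Turn the screw by hand to bring the carriage near the motor end, let the motor center itself, and retighten gradually. Leave a small gap between the shaft ends inside the coupler.
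- If there's still a tight spot each turn, slacken and retighten the leadscrew nut mount and stage mounting bolts. Uneven tightening or grit under the base can twist the stage enough to bind it.

To confirm wobble, watch the tip under magnification during a move in air and look for a sideways swing every 0.5 mm. If that survives realignment, check the screw for a bend with a dial indicator, and fit a flexible coupler if yours is rigid.

If you need data today, fix the probe to the stage and put the gel on a stationary balance with 1 mg resolution (about 0.01 mN) and fast logging. That removes cable forces, though not wobble. I'd repeat the affected runs rather than filter them, because a wobbling probe widens its track and changes the friction.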